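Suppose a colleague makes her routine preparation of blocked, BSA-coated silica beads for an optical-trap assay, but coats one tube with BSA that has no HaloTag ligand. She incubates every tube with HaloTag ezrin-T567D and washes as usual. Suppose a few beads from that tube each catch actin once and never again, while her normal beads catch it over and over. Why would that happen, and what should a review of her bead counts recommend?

Such events can arise when blocked beads are exposed to the fusion, even without covalent coupling, so counting every binder can overstate anchoring. The effect is known only from a passing observation. Pulling may strip off weakly adsorbed ezrin, or an awkwardly placed molecule or nonspecific contact may bind too seldom to recur.

She should compare 50 to 100 beads of each kind, both given the full fusion, watching for ten usual rebinding intervals after any first event. If the pattern holds, she should require two events, a workable though unproven rule, and report counts with and without one-time binders.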